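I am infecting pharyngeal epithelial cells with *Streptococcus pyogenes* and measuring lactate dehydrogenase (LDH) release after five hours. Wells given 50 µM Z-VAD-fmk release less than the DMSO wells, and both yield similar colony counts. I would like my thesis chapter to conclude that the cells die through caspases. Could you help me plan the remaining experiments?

First find out whether your drug inhibits a streptococcal enzyme. Z-VAD-fmk inhibits purified staphopain A, a *Staphylococcus aureus* cysteine protease that itself promotes apoptosis-like epithelial death, so protection need not come from a host target. Your organism secretes the cysteine protease SpeB. Cross-inhibition there needs testing before you assume it, and colony counts cannot exclude it, because bacteria can lose protease activity and still grow.

1. Titrate Z-VAD-fmk against purified, active SpeB with a fluorogenic substrate, going above and below 50 µM. Include vehicle, no-enzyme and E-64 controls.
2. Compare drug and DMSO using wild-type, SpeB-deficient and complemented strains, sampling until the mutant causes measurable lysis.
3. Subtract matched uninfected values and calculate protection as 1 − (drug LDH / DMSO LDH). Protection that survives in the mutant implies another target. If it disappears, the drug could be blocking either SpeB or caspases downstream of it.
4. Infect caspase-knockout cells, and image whether caspase activation precedes rupture in the parental cells.

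Rest your conclusion on that last step, since the drug also inhibits host cathepsins and calpains.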